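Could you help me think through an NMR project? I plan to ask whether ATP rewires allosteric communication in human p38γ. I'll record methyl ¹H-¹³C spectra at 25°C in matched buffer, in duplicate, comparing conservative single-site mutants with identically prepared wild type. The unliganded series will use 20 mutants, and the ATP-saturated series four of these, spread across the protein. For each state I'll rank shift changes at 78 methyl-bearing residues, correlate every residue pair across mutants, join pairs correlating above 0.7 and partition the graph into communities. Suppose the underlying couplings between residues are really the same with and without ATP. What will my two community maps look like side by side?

Let's start with what a methyl shift responds to: its local environment, including ring currents, rotamers and conformational populations. An edge in our graph means that two residues rank the mutants in a similar order. Real coupling can produce that, but so can chance, and how often depends on the number of mutants.

So let's imagine no coupling at all. Our 78 residues give 3,003 pairs. Four mutants can be ranked in only 24 ways, and four of those give a Spearman correlation above 0.7: the identical order and the three that swap one adjacent pair. One unrelated pair in six therefore passes, giving about 500 false edges. With 20 mutants, roughly 0.03% pass, or about one edge. The false edges also cluster, because residues that happen to share an ordering all join each other. Duplicate spectra won't help, since they reproduce the same four perturbations.

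Now we put the real couplings back. Four mutants, however well spread, will barely excite some of them, while one strongly perturbing mutant can make separate groups move together. We will lose true edges as well as gain false ones. Could differing ATP occupancy among mutants add a shared signal too? It could, but if each is saturated, that should be small beside the sampling effect.

Side by side, then, our maps will look different even with identical couplings. The unliganded map should be sparser and mostly reflect real covariation. The ATP map will probably be much denser, with communities merged, split and reassigned, convincingly imitating rewiring. We can preview this by rebuilding the unliganded map from the same four mutants, then from all 4,845 four-mutant subsets. The matched four are the fair comparison with the present ATP data, though a weak one. To test rewiring properly, we should record all 20 mutants with ATP.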